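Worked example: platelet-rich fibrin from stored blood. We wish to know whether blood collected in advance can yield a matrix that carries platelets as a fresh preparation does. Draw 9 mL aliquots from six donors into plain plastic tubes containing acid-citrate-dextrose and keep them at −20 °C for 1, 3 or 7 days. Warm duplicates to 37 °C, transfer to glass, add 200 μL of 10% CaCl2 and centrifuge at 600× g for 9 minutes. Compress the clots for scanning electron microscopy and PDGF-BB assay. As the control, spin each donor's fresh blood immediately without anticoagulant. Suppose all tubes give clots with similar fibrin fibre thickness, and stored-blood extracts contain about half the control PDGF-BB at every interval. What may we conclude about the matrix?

We may conclude that frozen blood still forms fibrin, but not that the matrix carries platelets as a fresh one does. Freezing at −20 °C without cryoprotectant ruptures most platelets and red cells. Fibrinogen and enough clotting activity survive, so recalcification can give normal-looking fibres around little more than cell debris.

Half the PDGF-BB does not mean half the platelets. Ruptured platelets spill this protein, and some remains in the clot, bound or in trapped fluid. The identical loss at every interval fits damage from one freeze and thaw. Repeat with blood kept unfrozen, count platelets before spinning, and look for intact platelets in the micrographs.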